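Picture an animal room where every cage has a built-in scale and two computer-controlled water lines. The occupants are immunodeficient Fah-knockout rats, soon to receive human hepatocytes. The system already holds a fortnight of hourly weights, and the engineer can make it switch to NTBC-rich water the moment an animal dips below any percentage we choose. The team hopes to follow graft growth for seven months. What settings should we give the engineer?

Tell the engineer to switch the water by date: seven days at 0.2 milligrams per litre, then four days at 5, over and over.

Why pass up all those measurements? Because in these rats, liver enzymes can soar while weight tells you very little. Reading the scale hourly cannot repair that. You get away with it in mice, which endure weeks without the drug. A rat has around ten days. And you can't simply leave the low line open, because that buys only another week or two.

So here is the order of work. Your rats start on 5 milligrams per litre. Two weeks ahead of the operation, give intraperitoneal retrorsine, 30 milligrams per kilogram, so their own hepatocytes cannot compete by dividing. One week ahead, start the timer. On the day, put 2.5 million cells through the portal vein. Leave the cycle running until you finish, and give staff the dates so they can verify each switch.

Keep the scales as an alarm. Weight loss or a sick appearance can bring rescue forward, or call for euthanasia. But allow no override that adds injury time. Go to nine days and you should expect about half your rats to die.

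With so little room for error, you calibrate your own colony first, in a few animals without transplants. Ask which concentration causes real injury yet prolongs life. Then ask how long a phase they can take repeatedly, looking at survival, enzymes and scarring. Stain for Ki67, too. You want about three percent of host hepatocytes positive with cycling, and that response suppressed by retrorsine.

Afterwards, follow human albumin in serum, and check it against human-marker staining across whole sections of three lobes. Hope for roughly a third human by month seven, with some grafts stalling.

Finally, the evidence is sparse, and it supports dose, timing and retrorsine as a package. Another species would need its own calibration.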